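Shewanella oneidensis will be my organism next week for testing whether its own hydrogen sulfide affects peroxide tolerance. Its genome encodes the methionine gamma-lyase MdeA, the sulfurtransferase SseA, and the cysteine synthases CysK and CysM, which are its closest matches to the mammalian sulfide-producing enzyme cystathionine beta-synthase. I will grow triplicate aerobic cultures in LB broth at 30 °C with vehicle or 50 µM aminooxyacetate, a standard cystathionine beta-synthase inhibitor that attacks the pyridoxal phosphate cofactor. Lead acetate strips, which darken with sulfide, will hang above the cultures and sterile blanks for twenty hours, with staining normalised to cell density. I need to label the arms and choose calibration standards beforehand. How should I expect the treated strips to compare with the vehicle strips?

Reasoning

Aminooxyacetate lowers sulfide in mammalian systems by inhibiting enzymes that make it, but resemblance to cystathionine beta-synthase does not mean that CysK and CysM do the same job. Their normal reaction consumes sulfide, joining it to O-acetylserine to make cysteine. Inhibiting them removes a sink. The accumulating O-acetylserine and shortage of cysteine can also induce sulfur uptake and assimilation, supplying more sulfide that the cell cannot use. Both effects would darken the strips.

The treated cultures will differ in other pyridoxal phosphate enzymes too. MdeA releases sulfide from cysteine and needs that cofactor. SseA does not, although the transaminase supplying its substrate does. Inhibiting those routes would lighten the strips, and LB supplies cysteine-containing material for them to degrade. The outcome therefore depends on which side is hit harder. A modest 50 µM dose, partly trapped by keto acids over twenty hours, could leave considerable production intact, while even a partial block of cysteine synthesis would be amplified by the regulatory response. That tilts me towards more sulfide, although I cannot calculate the balance from gene content.

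Slower growth could also alter staining, but a mild change is largely handled by normalising to density. So little inhibitor should hardly shift the pH and hence sulfide volatility, and sterile blanks cover release from the broth. The more relevant measurement risk is saturation, because standards that stop at the vehicle level, or strips that are already black, would conceal an increase.

My forecast is that the treated strips will be darker than vehicle per unit of cell density. I hold that direction with only modest confidence, since strong MdeA inhibition could reverse it, but I am sure that depletion cannot be assumed. Label the arms simply “vehicle” and “aminooxyacetate”, without calling either one low sulfide, and choose sulfide standards running from zero to several times the vehicle signal, within the range where the strips still respond.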